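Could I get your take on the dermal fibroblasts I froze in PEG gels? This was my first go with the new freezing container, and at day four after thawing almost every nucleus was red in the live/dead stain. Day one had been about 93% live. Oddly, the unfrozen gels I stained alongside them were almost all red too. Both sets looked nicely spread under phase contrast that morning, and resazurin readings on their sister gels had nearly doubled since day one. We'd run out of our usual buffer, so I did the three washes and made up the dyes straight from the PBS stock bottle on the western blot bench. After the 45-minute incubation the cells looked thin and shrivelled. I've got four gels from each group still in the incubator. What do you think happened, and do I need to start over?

My bet is that the bottle held 10X PBS, and the cells died during staining. That much salt would shrivel them and damage their membranes, letting the red dye in. Your unfrozen controls died too, while the morning's morphology and rising resazurin signal suggest both groups were healthy beforehand. You very probably don't need to start over.

Check the label or ask whoever made it. If it's unclear, 1X PBS should read roughly 290 mOsm/kg, or 15 mS/cm on a conductivity meter. If it really is 1X, check for Tween, since detergent can also make membranes leaky.

Then stain one gel from each group with fresh dyes in culture grade 1X PBS or HBSS, using that for the washes too. Look under phase contrast before and after washing to confirm that the cells stay spread. Mostly green cells would settle it and leave you three gels per group. If they're still red, check the dye dilutions on an ordinary fibroblast monolayer, with an ethanol killed control, before using more gels.

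Record the day four stain as a technical failure and label the repeat with its actual day. Your resazurin readings still stand.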